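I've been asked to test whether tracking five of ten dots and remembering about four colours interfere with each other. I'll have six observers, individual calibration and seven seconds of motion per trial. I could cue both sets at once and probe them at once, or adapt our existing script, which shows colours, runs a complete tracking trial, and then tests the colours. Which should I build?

The script would save work, but it gives the tasks different lifespans. One begins earlier, ends later and has to survive everything in between. With that arrangement, people probably serve the short, immediate job first and let the long one decay. An unchanged score might reflect their preference rather than a separate resource.

For me, the long job would be colour memory. I could get a solid memory deficit and flat tracking, and wrongly report that the interference goes only one way.

Calibration won't rescue the script, and neither will taking the tracking answer first: nesting can hide the tracking cost despite both. I'll build the simultaneous version. It may add competition at encoding, which I can accept because I wasn't asked which stage is shared.

Colours and rings will appear together for 1.2 seconds. The rings will go and the discs turn white for the motion. Then I'll ring one dot and restore the colours in the same frame, and only after that will the program pick which one question to ask.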